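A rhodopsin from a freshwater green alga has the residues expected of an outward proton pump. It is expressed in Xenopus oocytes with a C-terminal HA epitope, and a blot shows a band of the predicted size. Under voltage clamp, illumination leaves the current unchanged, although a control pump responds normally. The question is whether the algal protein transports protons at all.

Photocurrent is I = N × q × r, where N counts surface molecules, q is charge moved per cycle and r is cycling rate. Poor delivery lowers N, while even a small C-terminal tag might lower N or r. Zero current therefore cannot establish native inactivity.

To eliminate tag effects, test untagged protein. Because N may remain low, also test a fusion with an N-terminal delivery leader and the Kir2.1 trafficking signal between rhodopsin and tag. Evidence for this design is thin, so compare both against the original in the same oocyte batches before judging.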